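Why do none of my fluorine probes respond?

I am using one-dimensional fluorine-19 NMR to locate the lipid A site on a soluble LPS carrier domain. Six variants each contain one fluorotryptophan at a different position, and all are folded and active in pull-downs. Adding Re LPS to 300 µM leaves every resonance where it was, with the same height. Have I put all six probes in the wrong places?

The detail that stands out is Re LPS, a deep-rough form with no O-antigen. It disperses poorly, so the accessible concentration could be far below 300 µM. A pull-down can detect a small bound fraction, whereas a fast-exchange shift scales with occupancy, whichever nucleus you observe. Adding detergent will not necessarily rescue it.

Keep your variants and retest them with purified smooth LPS. Its hydrophilic chains improve dispersal even when recognition involves only lipid A. Take a baseline in detergent-free buffer, then add matched stock to 0.1 mg/mL. Keeping acquisition settings fixed, record each resonance's position and its height divided by the baseline height. If heights remain steady, increase gradually to 0.8 mg/mL, and towards 2 mg/mL for faint responses.

Look for small movements among probes that are neighbours in the structure, without expecting a plateau or fitting a Kd. If all six fade around 0.2–0.5 mg/mL, suspect micelle binding, which says nothing about the site's location.

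These doses come from limited amide and methyl work, so check your most promising fluorinated variant first.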